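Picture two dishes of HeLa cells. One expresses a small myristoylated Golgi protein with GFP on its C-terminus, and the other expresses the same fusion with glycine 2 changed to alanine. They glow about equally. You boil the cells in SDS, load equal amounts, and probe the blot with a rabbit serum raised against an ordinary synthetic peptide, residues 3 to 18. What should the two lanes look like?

Most of you will predict matching bands. You should be ready for the wild-type band to be faint or missing altogether.

The rabbit never saw that peptide with a fatty acid next door. Even a polyclonal response can concentrate on one epitope, and myristate stays attached through boiling. It might cover neighboring residues or bury them against the membrane, so leaving glycine 2 out of the immunogen does not protect you. That mechanism is untested, and the evidence for the effect comes from a single antiserum. Yours may see both forms.

How do you find out? Confirm the modification with tritiated myristate. Then run dilutions of both lysates and probe with the serum and with anti-GFP. Staying in the linear range, divide serum signal by GFP signal, and divide the wild-type ratio by the mutant ratio. For fully modified wild type, an answer near one means the serum measures total protein. An answer near zero means it reports the unmyristoylated form, and you must take your totals from anti-GFP.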